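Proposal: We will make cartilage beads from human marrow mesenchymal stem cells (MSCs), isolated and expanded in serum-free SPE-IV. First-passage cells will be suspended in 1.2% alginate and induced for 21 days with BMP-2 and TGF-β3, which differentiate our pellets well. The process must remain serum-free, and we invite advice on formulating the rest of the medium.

Review: Your experience comes from packed cells, but the beads will hold scattered ones. Neighbours and attachment sites can supply survival signals, so a medium may seem complete only until these are removed. Alginate offers little to grip, and you could lose the cells before learning whether they make cartilage in it.

In agarose, serum-free insulin-transferrin-selenium (ITS) medium that suits pellets can fail to keep such MSCs alive, although chondrocytes survive. Including 5% SPE-IV preserves viability and permits differentiation. The mechanism is unproven and alginate is untested, so treat this as a suspicion to check. Run your pellet medium with and without 5% SPE-IV throughout induction, and compare live/dead staining in intact beads around day 10. If the supplement helps, confirm cartilage-specific procollagen IIB at day 21 before adopting it.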